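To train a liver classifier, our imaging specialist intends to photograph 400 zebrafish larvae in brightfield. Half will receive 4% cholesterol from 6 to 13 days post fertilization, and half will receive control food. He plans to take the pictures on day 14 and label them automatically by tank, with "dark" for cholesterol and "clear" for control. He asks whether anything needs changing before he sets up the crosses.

The imaging date needs changing. On day 14, between about a quarter and a third of his cholesterol-fed larvae will have clear livers, with or without a day's fast. Labelling by tank would teach the model to call those clear livers dark. Two days without food makes nearly every cholesterol-fed liver dark and leaves controls clear, so diet becomes a much better guide to appearance. He should fast both tanks for 48 hours after the final day 13 meal, photograph on day 15, and correct the few remaining mismatches by eye.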